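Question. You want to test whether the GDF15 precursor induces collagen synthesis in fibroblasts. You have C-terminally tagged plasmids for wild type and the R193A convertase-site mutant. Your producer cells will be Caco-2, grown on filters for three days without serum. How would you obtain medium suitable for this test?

Model answer. The tempting route assumes that one altered residue stops a reaction completely. Small alterations often leave some function, which matters when material is abundant. Thus a plant receptor engineered for a new ligand still responds weakly to plenty of its old one, probably through retained affinity.

Here, continued cleavage would put mature GDF15 into the "precursor" medium, and any collagen that it induced would be misattributed.

R193A works in SW480, but Caco-2 still generates mature-sized protein, possibly at residues 209–212. I would scan the whole precursor for backup convertase motifs, then express vector, wild type and mutant in both lines. On reducing anti-tag blots of medium, I would divide the 12–15 kDa signal by its sum with the 35–40 kDa signal. I would use only medium where this fraction is negligible, switching to SW480 or testing a double mutant as needed.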